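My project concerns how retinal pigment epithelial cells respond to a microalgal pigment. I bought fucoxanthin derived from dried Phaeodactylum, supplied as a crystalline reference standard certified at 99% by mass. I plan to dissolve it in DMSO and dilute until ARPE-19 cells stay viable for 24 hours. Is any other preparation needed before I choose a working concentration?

Go ahead with the direct titration. Whole dried algae need washing before disruption because residues from cultivation can inflate their toxicity. Your certified crystals have already been separated from the biomass and its residues, so that concern does not apply.

Dissolve them away from bright light and test roughly 0.1 to 50 µM, keeping DMSO at 0.1% in every well, including vehicle controls. Check for precipitation and read viability at 24 hours against the vehicle. Refine the series near any decline, then work at about half the highest tolerated concentration.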